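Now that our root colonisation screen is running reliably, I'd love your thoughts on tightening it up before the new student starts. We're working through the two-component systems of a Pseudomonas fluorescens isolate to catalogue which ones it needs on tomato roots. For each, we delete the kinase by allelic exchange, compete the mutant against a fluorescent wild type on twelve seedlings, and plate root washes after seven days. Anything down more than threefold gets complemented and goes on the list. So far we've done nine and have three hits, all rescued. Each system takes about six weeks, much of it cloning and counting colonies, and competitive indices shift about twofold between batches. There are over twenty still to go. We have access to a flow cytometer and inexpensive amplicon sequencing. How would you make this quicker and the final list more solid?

I would build the remaining mutants in parallel, barcode them and compete them as one pool. Your screen is a sound first pass, but pooling removes most of the counting and puts every mutant in the same batch.

1. Clone in sets of eight to twelve, using Gibson assembly with roughly 700 bp flanks. Leave a unique 20 bp barcode between shared primer sites in each deletion scar, keeping it in frame and free of stops.
2. Tag the existing nine mutants and three or four wild-type clones at a neutral site. Your hits become positive controls, and the wild types show the noise.
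3. Pilot that pool while cloning continues. The main risk is that few cells found each root population, so barcodes vanish by chance. If the wild-type ratios scatter widely, combine more roots per sample.
4. Run the full pool in three independent batches, starting with about six samples of five roots each. Grow strains separately, mix equally, and sequence the inoculum and root washes to around 50,000 reads each. Include the growth substrate without plants to expose general growth defects.
5. Normalise to the inoculum and wild types, and analyse log ratios with batch as a blocking factor. Threefold is close to your twofold drift, so call hits on effect size and confidence intervals, and reconsider the six negatives.
6. Confirm hits pairwise, then complement in single copy with mini-Tn7. Cytometry will speed this up, but give both competitors a colour, since unlabelled cells resemble root debris. Check it once against plating, with a colour swap.
7. For each hit, including your current three, delete the kinase and regulator together. A regulator left without its kinase may be phosphorylated by other donors and cause a defect itself, which complementation would also rescue. List the system as needed if the double is defective and restoring both genes rescues it. If the double's confidence interval excludes a meaningful defect, the system is dispensable in your assay.

Neighbours can supply missing secreted products in any competition, so test mutants alone if you want those systems too. Also make the double for surprising negatives, because regulators can stay active without their kinase.

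If the pool proves too noisy, batched pairwise assays by cytometry will still save months. The pilot would make a good first project for the student.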